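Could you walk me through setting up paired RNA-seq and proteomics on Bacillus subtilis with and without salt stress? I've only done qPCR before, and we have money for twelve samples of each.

I'd run six biological replicates each of control and salt stress, taking RNA and protein from the same flasks and letting core facilities prepare the libraries and digests.

1. Talk to both facilities first about input amounts and buffers.

2. Pilot the stress by qPCR. Try 0.4 M NaCl in a defined medium without glycine betaine, following ctc for general stress and opuAA or proH for osmoadaptation over an hour.

3. Grow six cultures from separate colonies at 37°C to an OD600 of about 0.3, allowing about eight doublings in exponential phase and rediluting as needed. This dilutes out stress proteins that even an unsalted overnight may accumulate, which could otherwise hide induction at the protein level. Split each culture, adding prewarmed salty medium to one half and an equal volume of plain medium to the other.

4. Guided by the pilot, collect RNA at about 10 to 20 minutes and protein at 60, since protein lags. Put 2 mL into RNAprotect for RNA. For protein, pellet 20 mL, rinse in cold buffer of matching salinity and freeze. Keep spares of both.

5. Extract RNA with lysozyme or bead beating, a column kit and DNase, processing pairs together. Aim for 1 µg with a RIN above 8. Request stranded libraries, about 10 million reads each, and rRNA depletion suitable for Bacillus, since poly(A) selection won't work.

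6. Bead beat the protein pellets in SDS buffer, measure by BCA and submit about 50 µg each for label-free DIA. A single TMTpro set is a good alternative if that is your facility's routine.

7. Check the PCA, then use DESeq2 for RNA and limma for protein, including the parent culture in both models and using 5% FDR. Match by locus tag and plot the fold changes against each other. Expect only moderate agreement, and patchier coverage of membrane transporters.

If you care more about long-term adaptation, grow cells with and without 1.2 M NaCl, again for about eight exponential doublings, and harvest at matched OD. If timing matters most, use four replicates each of untreated, early and late samples.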